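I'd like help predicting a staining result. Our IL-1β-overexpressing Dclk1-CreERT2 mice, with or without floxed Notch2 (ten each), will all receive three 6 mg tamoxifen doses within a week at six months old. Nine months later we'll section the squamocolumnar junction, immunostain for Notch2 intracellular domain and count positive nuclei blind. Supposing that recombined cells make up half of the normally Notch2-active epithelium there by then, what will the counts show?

Your count depends on nuclear staining reflecting cleaved Notch2 in each cell. That reading is easiest in well-separated cells, whereas junctional glands are crowded and inflamed, and many intracellular-domain antibodies also recognize uncleaved receptor. Membrane signal or positive stromal cells could therefore dilute the difference. They would have to rival the true epithelial signal to hide it, which is unlikely if you score only epithelial nuclei.

High-dose tamoxifen also injures gastric epithelium and could disturb Notch signalling. However, that injury largely resolves within weeks, and you are sampling nine months later. Both groups receive identical dosing, so any lasting effect should be largely shared and is very unlikely to mimic or cancel a twofold difference.

Assuming both alleles are deleted in recombined cells, you should see roughly half as many positive nuclei in the floxed mice as in controls, expressed per epithelial nucleus counted. Residual protein will have long since disappeared. Expect a mosaic, with negative glands or patches beside normally stained, unrecombined epithelium, and somewhat less than a 50% fall if there is background staining or incomplete deletion.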